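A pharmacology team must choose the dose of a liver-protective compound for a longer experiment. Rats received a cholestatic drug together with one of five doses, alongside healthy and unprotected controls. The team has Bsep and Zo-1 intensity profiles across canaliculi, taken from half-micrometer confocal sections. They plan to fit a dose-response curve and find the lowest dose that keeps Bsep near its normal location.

Each profile records a thin slab through a tube lined with Bsep-bearing microvilli and sealed by tight junctions. Depending on where the slab lies, its middle contains much membrane or mostly fluid. Central brightness should therefore reflect both Bsep density and the amount of membrane caught. This account remains untested, but center ratios and inside/total fractions do blur group differences. An inadequate dose could then look indistinguishable from health.

The curve needs a location where membrane is known to be present. Two resolved, equally bright Zo-1 peaks supply it, so select profiles by that channel. Define M as Bsep summed in 0.5 µm windows centered on those peaks, and discard the center.

Retrieved protein enters the adjacent cytoplasm, which gives the denominator. On both sides, sum the next 0.5 µm outward as N and a deeper 1 µm band as F. Then R = M/(N + F) rises with protection.

Confirm that R separates healthy from unprotected controls. Fit one mean per rat against dose, and find where the curve approaches the healthy value, allowing for its uncertainty.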